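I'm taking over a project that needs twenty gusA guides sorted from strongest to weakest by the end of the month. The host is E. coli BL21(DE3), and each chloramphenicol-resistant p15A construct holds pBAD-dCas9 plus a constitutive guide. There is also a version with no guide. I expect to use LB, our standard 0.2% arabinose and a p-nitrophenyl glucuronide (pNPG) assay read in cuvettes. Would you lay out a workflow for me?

Plan to run this screen without arabinose. Your standard dose keeps GusA activity low even when glucuronide is there to induce it, which makes ineffective guides look effective. An arabinose-treated no-guide control would show the drop but leave you too little range to sort twenty guides. You also don't need induction. The best guides in this system give about 100-fold knockdown without it, probably through dCas9 leaking from pBAD.

Confirm this with a small pilot.

1. Choose three or four guides that target the non-template strand within about 500 bp of the start codon. Grow these strains and the no-guide strain overnight with chloramphenicol.

2. Dilute each 1:50 into selective LB with 1 mM pNPG and no added sugar. Make a parallel set containing 0.2% arabinose.

3. Prepare another no-guide culture with neither pNPG nor arabinose. This gives the baseline.

4. Grow everything for 3 hours at 37°C. Wash the cells to remove yellow product formed during growth, record the OD600 of each suspension, and permeabilize them.

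5. Add fresh pNPG and follow absorbance at 405 nm. Using equal volumes throughout, divide each initial slope by its OD600.

6. Examine the no-guide values first. Without arabinose, growth in pNPG should raise activity about 100-fold over baseline. A lower value in the matching arabinose culture means that the sugar is confounding the assay.

7. Examine the uninduced guides next. The best should be near baseline. Should all of them be weak, try raising arabinose from very low doses. There may be no useful dose, so accept one only if it strengthens knockdown while preserving no-guide activity.

When good guides approach baseline uninduced, put all twenty through the same procedure in replicate with no arabinose, and rank them by no-guide activity divided by guide activity.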